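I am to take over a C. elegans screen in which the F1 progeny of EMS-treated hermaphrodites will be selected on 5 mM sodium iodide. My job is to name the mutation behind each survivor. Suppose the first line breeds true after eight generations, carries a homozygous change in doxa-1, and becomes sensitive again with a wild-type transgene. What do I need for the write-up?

Rescue would explain generation eight, but my founder was heterozygous. Worms with one defective copy each of doxa-1 and csnk-1 survive this dose well, whereas either single heterozygote fails. So F1 survival does not establish dominance. A line can also fix one mutation and shed the other. That rests on one isolate with linked mutations and a deduced founder genotype, and loss of an unlinked partner is unsettled.

The most useful thing I can do is freeze the first unbackcrossed descendants and sequence them with heterozygous calls left in. A homozygous filter would discard the very partner I want.

Next I will rebuild the doxa-1 change by CRISPR in wild type and put heterozygous and homozygous hermaphrodites on 5 mM iodide. For an ordinary recessive allele, I expect only homozygotes to survive. That result sends me to map the trait and knock down each candidate in the interval by RNAi in wild type, heterozygous candidates included, scoring iodide survival.

I will balance any lethal partner allele and hold the write-up until I have compared the double heterozygote with both singles.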